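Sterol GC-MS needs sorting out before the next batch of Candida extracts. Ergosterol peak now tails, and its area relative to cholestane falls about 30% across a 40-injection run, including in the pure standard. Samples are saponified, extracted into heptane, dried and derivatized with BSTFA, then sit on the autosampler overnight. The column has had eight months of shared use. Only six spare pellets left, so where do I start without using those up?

Start with the inlet, using only standard. Tailing with selective ergosterol loss suggests active sites, although the derivative may also be degrading overnight.

Run a freshly derivatized standard, then an overnight vial, then the fresh one again.

- If both are poor, fit a new deactivated liner and septum, and trim 20 to 30 cm off the column. Replace the column only if tailing persists.
- If only the old vial is poor, suspect moisture or oxidation. Dry thoroughly, use fresh BSTFA with 1% TMCS and dry pyridine at 60°C for 30 minutes, and run small batches in amber vials. Free ergosterol (molecular ion 396, versus 468 derivatized) indicates hydrolysis or incomplete silylation.

Before committing pellets, run pooled leftover extracts overnight with a standard every eight injections, aiming for under 10% drift.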